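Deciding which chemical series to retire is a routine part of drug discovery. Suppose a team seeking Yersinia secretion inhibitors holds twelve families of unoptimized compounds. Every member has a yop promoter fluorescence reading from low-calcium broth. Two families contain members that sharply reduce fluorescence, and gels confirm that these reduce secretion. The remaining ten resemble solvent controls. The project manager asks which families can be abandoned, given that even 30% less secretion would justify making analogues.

Most people would rank families by fluorescence and retire the flat ten. However, fluorescence falls through feedback that apparently requires around 70% inhibition, so a family achieving 30–50% can look inert under even a generous cutoff.

Before retiring any, assay all members for YopM–β-lactamase released into the supernatant. Compute 1 − (sample − secretion-null)/(solvent − secretion-null), adjusting for cell density. Exclude toxicity and enzyme inhibition, confirm on gels, and rank families on those values. The feedback threshold is poorly established, so plot fluorescence against secretion to see what your original ranking missed.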